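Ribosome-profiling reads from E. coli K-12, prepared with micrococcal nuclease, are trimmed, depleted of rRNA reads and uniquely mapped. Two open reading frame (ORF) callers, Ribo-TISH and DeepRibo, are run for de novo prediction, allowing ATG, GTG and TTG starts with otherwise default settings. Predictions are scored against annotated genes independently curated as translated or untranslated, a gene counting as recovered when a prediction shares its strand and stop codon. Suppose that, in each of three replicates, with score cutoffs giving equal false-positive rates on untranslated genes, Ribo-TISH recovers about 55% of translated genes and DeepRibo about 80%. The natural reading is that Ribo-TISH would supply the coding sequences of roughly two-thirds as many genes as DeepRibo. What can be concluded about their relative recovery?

Both callers receive the same reads, so losses from trimming, rRNA removal and unique mapping are shared. Matched false-positive rates address unequal stringency, and agreement across three replicates makes chance an unlikely explanation. The ratio of 55 to 80, about 0.69, is thus a fair summary of what was scored.

What was scored, however, is a strand and a stop codon, whereas a coding sequence also needs the right start. With ATG, GTG and TTG allowed, a typical gene contains many in-frame candidates sharing one stop. A prediction covering only the last 30 codons of a 300-codon gene earns the same credit as the complete sequence.

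This would matter little to the ratio if both callers chose starts equally well, but there is reason to expect otherwise. Without initiation-site data, Ribo-TISH relies on triplet periodicity, which micrococcal nuclease blurs through imprecise, sequence-biased cutting. A short internal stretch may then pass its frame test when the whole gene does not. DeepRibo was built for bacteria and combines coverage with sequence around the candidate start, including the ribosome-binding region. It can also misplace starts, but has more direct evidence for choosing them.

Equal false-positive rates do not remove this risk, because a truncated call inside a translated gene counts as a success, and replicates would reproduce the same bias. Ribo-TISH's relative yield of complete sequences could therefore be well below two-thirds, although these figures cannot say how far.

The supported conclusion is that Ribo-TISH detects some ORF ending at the correct stop in roughly two-thirds as many translated genes under these settings. Before any claim about supplying coding sequences, the existing predictions should be rescored at the same cutoffs, requiring each caller's top-scoring ORF per gene to match both the annotated start and stop.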